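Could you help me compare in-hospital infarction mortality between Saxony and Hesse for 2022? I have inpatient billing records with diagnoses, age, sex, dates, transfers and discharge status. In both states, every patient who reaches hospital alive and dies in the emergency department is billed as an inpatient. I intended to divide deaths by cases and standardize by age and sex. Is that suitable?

Yes, it is. Comparisons like this become distorted when one system bills deaths shortly after arrival as outpatient visits while the other includes them among inpatients. Both of your states bill them as inpatient stays, so they are already in both files and your planned calculation is appropriate.

1. Select stays with acute myocardial infarction as the principal diagnosis. Use the same codes, age limits and calendar period in each state, and retain stays of every length.

2. Apply one transfer rule to both files. You can retain transfers in the main analysis and examine their exclusion separately, since a patient moved between hospitals may contribute two records.

3. Count the cases, N, and their in-hospital deaths within 30 days of admission, D. Calculate D/N for each state. Include deaths on the arrival day, which make up a substantial part of mortality and may reflect early care.

4. Calculate that rate within each age and sex group. Multiply each group's rate by its share of a common reference population, such as the pooled cases from both states, and sum the products.

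5. Divide Saxony's standardized rate by Hesse's. Report this ratio with a confidence interval, together with the counts and the crude and standardized rates.

6. Repeat the calculation within ST-elevation infarction, because a different mix of infarction types can move the overall rate.

Describe the result as a difference in hospital mortality, and be cautious about attributing it to quality of care. Severity, coding and deaths before reaching hospital may vary between the states. Report typical length of stay as well, because hospitals that keep patients longer have more opportunity to record a death.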